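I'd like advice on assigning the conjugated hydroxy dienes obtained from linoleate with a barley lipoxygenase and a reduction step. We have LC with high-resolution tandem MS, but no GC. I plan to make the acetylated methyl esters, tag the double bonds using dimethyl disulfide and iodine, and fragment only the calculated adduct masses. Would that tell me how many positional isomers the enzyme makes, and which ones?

Sulfur tags do not always mark the original double bond when an acetate is next to it. Some trans monounsaturated allylic acetates barely react in a day at room temperature, and after four days give predominantly two mono(methylthio) thioethers, which define just the three-carbon allylic unit. This happens in the vial, so changing instruments won't avoid it. Your dienes may or may not follow suit, but a narrow precursor list could miss their main products.

1. Hydrogenate a separate portion over Adams' catalyst in ethanol for 10 hours at room temperature. Use the oxygenated saturated chains to place the oxygen, confirming their fragmentation on your instrument with standards.
2. Treat methyl 8-acetoxy elaidate for four days, without hydrolysis. Look for ions corresponding to neutral masses 448 (bis adduct), 342 (thioethers) and 436 (tris products). Treat a known acetoxy diene too.
3. Acquire full scans, searching also for products in which methylthio has replaced acetoxy. Never read these directly as bond positions.

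Count your enzyme's oxygenation sites from the hydrogenated portion, and build the diene assignments outward from those.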